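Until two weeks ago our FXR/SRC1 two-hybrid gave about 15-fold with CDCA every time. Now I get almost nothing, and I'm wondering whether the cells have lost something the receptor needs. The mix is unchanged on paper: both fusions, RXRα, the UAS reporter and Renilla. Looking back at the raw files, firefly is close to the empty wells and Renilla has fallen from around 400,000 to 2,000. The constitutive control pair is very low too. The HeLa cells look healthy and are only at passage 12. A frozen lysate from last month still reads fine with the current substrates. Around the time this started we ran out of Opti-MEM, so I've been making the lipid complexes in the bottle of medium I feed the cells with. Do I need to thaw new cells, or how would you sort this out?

You probably don't need new cells. The likeliest cause is making the complexes in your feeding medium, since serum interferes with complex formation for many lipid reagents. A 200-fold fall in Renilla and a low control pair point to failed transfection, while the old lysate clears the substrates and reader.

Dilute the DNA and lipid in fresh Opti-MEM or plain DMEM without serum or antibiotics. Combine them, incubate for your usual time (typically 10 to 20 minutes) and add to cells at 70 to 90% confluence. With most reagents, serum in the wells is fine once the complexes have formed.

To confirm it, transfect the control pair and reporters using complexes made in serum-free and feeding medium side by side. Include FXR/SRC1 with and without CDCA in the serum-free set. Renilla should return to the hundreds of thousands, and your induction with it. A spare well with a GFP plasmid will give you an answer the next morning.

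If both sets stay low, try a fresh tube of lipid, especially if yours was frozen or left out. Then check the concentration and integrity of any recent plasmid preps. Only after that would I test for mycoplasma and thaw a new vial. Repeat the past two weeks' experiments, as normalizing to such low Renilla won't rescue them.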